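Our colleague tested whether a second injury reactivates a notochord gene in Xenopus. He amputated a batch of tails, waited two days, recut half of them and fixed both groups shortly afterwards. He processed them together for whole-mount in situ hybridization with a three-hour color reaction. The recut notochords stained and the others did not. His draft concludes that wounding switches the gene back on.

Processing both groups together normally makes a comparison fair, but here recutting also reopened the notochord to reagents. The sealed controls could express the gene just as strongly and remain white. He should optimize on those once-cut tails, using 15 minutes in proteinase K, PBS washes with 0.2% Tween lasting 10 minutes apiece, and close to 24 hours in BM Purple containing levamisole. Staining there, with clean sense controls, would show that the gene was already on. Any remaining difference needs confirmation by hybridizing on sections, because longer treatment may not equalize entry.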